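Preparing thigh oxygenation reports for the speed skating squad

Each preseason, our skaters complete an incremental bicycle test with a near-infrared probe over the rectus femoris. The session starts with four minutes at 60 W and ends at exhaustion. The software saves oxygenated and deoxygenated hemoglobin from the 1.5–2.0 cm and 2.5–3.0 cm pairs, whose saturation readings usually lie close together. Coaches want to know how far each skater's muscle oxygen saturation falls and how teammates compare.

Complete these steps before releasing any comparison. Close readings show only that the choice between the two separations matters little, because fat can dampen the response in both.

1. Record adipose thickness at the probe mark for every skater, including the leanest. The instrument uses the slope of log amplitude against distance, which is nearly unaffected by thin absorbers such as pigment. A few millimeters of fat, however, form part of the measured tissue and desaturate less than muscle.
2. Calculate HbT = HbO + HbR and SmO2 = 100 × HbO/HbT separately for each pair. HbO and HbR are the oxygenated and deoxygenated forms, including myoglobin. Keep the total, because the saturation ratio alone can conceal mixing.
3. Define the fall as SmO2 at 60 W minus SmO2 at exhaustion. Using light work as the baseline avoids the shifts in blood flow and tissue shape that may accompany the start of pedaling.
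4. Calculate 100 × (HbT_long − HbT_short)/HbT_short. Muscle is richer in hemoglobin than fat, so a positive percentage suggests layered tissue even when the saturations agree.
5. Plot the squad's falls against thickness and fit fall = a + b × thickness for each pair. This is the main test. Record b and its confidence interval. A negative slope supports dilution, but examine sex and fitness, since either can vary with thickness. A flat slope in a small or uniformly lean squad does not rule dilution out.
6. Match the report to the findings. Where falls depend on thickness, label them as probably attenuated and include thickness in teammate comparisons. Where thickness is missing, state that the contribution of fat is unknown.

Do not convert the fitted slope into a correction factor. The supporting evidence is sparse, and our test has no muscle-only reference. Repeat these checks whenever the muscle or probe spacing changes.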